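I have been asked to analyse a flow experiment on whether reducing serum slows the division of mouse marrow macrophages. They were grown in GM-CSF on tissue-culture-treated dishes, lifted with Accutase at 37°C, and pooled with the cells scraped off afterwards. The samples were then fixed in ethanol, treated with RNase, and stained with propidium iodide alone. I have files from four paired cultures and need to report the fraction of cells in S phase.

Does the warm harvest matter here? It would if I were comparing CD11b intensity, since Accutase at 37°C can lower that staining, and I would then want ten minutes at room temperature plus gentle scraping. But the only stain in these tubes reports DNA, which surface proteolysis does not remove, and none of my gates depends on an antibody. The harvest can stand. I will exclude debris and doublets, fit the DNA histograms with one cell-cycle model, and compare S-phase fractions within each pair.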